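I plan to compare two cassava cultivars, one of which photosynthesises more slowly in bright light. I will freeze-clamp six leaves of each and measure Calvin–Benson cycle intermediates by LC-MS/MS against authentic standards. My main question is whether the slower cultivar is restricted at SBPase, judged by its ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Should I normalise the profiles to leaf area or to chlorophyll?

Either will do, since both cancel in the ratio. What matters more is that in cassava about half of the measured SBP can remain unlabelled after an hour in ¹³CO₂. The total then overstates the active pool and exaggerates any restriction at SBPase. Standards cannot reveal this, and it may not cancel between cultivars.

1. Analyse the profiles with and without SBP, and trust what survives both.
2. Because your main question rests on SBP, label about three leaves per cultivar at growth light and temperature. Supply humidified 79% N₂, 21% O₂ and 420 ppm CO₂, switch to ¹³CO₂ after 1 minute, and freeze-clamp in the light at 30 and 60 minutes.
3. Compare SBP, S7P and ribulose 1,5-bisphosphate isotopologues against unlabelled controls.

If SBP labels like the others, use its total. If it alone lags, try the active fraction f ≈ 1 − m₀, where m₀ is the fully unlabelled fraction at plateau. This correction is unproven, so report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. If you cannot label, call the SBPase conclusion unvalidated.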